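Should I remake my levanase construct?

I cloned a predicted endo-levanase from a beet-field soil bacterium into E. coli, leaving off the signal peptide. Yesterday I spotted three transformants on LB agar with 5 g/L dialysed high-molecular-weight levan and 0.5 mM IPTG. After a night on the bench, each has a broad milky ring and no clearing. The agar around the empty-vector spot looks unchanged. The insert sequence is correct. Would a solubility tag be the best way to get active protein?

Keep the construct, because those rings may be your activity. An endo-levanase can turn levan agar milky when it has only partly digested the polymer, even if the cells contain plenty of active enzyme. Waiting for transparency can therefore give you a false negative.

Use the plate you already have. Punch out agar below a spot, in its ring, at the rim, well away from it and beside the empty-vector growth. Melt each piece at 100°C and load 0.5 µL on a silica thin-layer plate with levan, fructose, sucrose, 1-kestose and nystose markers. Working in a fume hood, run it twice in chloroform, methanol and water (90:65:15 by volume). Dip it in water-saturated butanol with 3% urea and 1 M phosphoric acid, then give it 10 minutes at 120°C.

If the ring yields an oligosaccharide ladder while the remote and control samples stay at the origin, you have good evidence of endo-cleavage. Do run this check, since the clouding has not been established across different enzymes and levans.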